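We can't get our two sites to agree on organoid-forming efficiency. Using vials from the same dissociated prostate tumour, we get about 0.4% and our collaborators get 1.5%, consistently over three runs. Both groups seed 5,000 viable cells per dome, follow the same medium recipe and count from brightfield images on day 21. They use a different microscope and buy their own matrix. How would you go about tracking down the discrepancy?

My best bet is the matrix, but I'd rule out counting first because that needs no new cells. Swap existing day 21 images and score them blind, using the same minimum diameter, say 50 µm, calibrated for each microscope. Check that both sites capture the whole dome at full depth, since a single focal plane misses many organoids. You're comparing 20 with 75 per dome, a gap that small or out-of-focus structures could explain.

If the difference survives, exchange matrix. Have each site thaw one vial and seed it into both matrices, with at least four domes each, matching dome volume and final protein concentration. If efficiency follows the matrix, reserve the better lot for both labs.

If it follows the site, look at thawing and viability counts. Trypan blue can overestimate live cells in tumour digests, and leftover clumps form organoids much more readily than single cells, so the higher figure could be the inflated one. Use the same strainer and counting method, and photograph domes on day 1 to compare what was actually seeded.

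Ship some complete medium with the matrix so you can test that in the same run, as identical recipes can hide differences in R-spondin and Noggin activity. If the gap still persists, have one person visit and plate alongside the other.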